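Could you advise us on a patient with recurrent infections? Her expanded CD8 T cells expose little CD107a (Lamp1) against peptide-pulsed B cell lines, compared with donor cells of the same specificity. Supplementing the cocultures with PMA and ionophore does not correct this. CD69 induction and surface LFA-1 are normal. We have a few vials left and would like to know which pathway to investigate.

The customary next move is to investigate granule fusion genes, but that assumes the drugs bypass everything before secretion. They bypass proximal TCR signalling, while robust degranulation still needs integrins to grip the target. LFA-1 can be abundant yet ineffective.

I would spend the vials as follows.

1. Compare patient and donor cells after 90 minutes with medium, drugs, targets, or both. Start with 10 ng/mL PMA and 1 µM A23187.
2. Subtract drugs-only CD107a from the combined value. Losing just this increment suggests defective contact. A weak drugs-only response suggests defective secretion, provided donors respond clearly.
3. Mix differently dyed T cells and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Divide double-positive events by all T cell events.
4. If either test implicates contact, examine ICAM-1 adhesion and integrin pulling. Turn to fusion once contact proves sound.

This reasoning rests mainly on mouse cultures, and reports are mixed, so check whether 10 µg/mL LFA-1-blocking antibody removes the increment in your donor cells, relative to an isotype control.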